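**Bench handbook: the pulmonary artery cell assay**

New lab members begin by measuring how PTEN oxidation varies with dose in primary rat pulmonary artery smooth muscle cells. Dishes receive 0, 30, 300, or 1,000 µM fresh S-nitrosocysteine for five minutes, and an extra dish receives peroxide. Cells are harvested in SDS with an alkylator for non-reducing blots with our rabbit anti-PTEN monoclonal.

1. Plan to measure reduced-band loss. The S-nitrosocysteine product may bind our antibody poorly, making the familiar two-band fraction too small even when peroxide behaves normally.
2. Remove unreacted alkylator, which would consume DTT.
3. Incubate thirds of every lysate with vehicle, 20 mM ascorbate, or 20 mM DTT for 30 minutes at 25°C. Keep them dark, because light breaks down S-nitrosothiols.
4. Block free thiols using non-reducing sample buffer containing 100 mM maleimide. Use one gel so that intensities are comparable.
5. Express reduced PTEN relative to total-protein stain, calling the vehicle value R. Never use combined PTEN bands for this, since their sum can fall with oxidation.
6. Graph 100 × (1 − R_dose/R_untreated). Label it percent loss, because it is not calibrated occupancy.
7. Confirm that DTT returns all doses to one level. Otherwise, lost protein, irreversible oxidation, or incomplete reduction may be contributing.
8. Read the ascorbate lanes alongside a known S-nitrosothiol control, because DTT reverses both candidate modifications. Recovery with ascorbate suggests S-nitrosation, and recovery only with DTT supports a disulfide.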